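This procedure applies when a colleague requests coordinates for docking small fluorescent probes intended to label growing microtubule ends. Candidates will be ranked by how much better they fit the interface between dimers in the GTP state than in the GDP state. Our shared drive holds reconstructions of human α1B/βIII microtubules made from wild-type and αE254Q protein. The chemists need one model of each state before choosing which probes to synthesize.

1. Use wild type for the GDP model, but prepare a new GTP sample. Pure αE254Q probably captures only half the expansion, so it could misrank probes that sense this interface.
2. Mix 2 µM αE254Q and 8 µM αE254N with 1 mM GTP. Keeping Q in the minority avoids its fast, curved growth while removing N's patchy EB3 binding.
3. Titrate 5–30% Q on seeds, with pure mutants and wild type as controls. Fit a saturating exponential, because speed responds nonlinearly, and choose the ratio giving wild-type speed and straight, evenly decorated filaments.
4. Confirm wild-type-like nucleation and persistence length, and mostly 13 protofilaments without glycerol. Speed was tuned, so it cannot validate the sample.
5. Check pellets by mass spectrometry, since incorporation may differ from input.
6. Build the model from unsymmetrized, undecorated, 13-protofilament reconstructions, because EB3 changes rise and twist. Expect about 2% expansion over GDP.
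7. Tell the chemists that the coordinates describe a mimic, so their leading probes still need testing on wild-type growing ends.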